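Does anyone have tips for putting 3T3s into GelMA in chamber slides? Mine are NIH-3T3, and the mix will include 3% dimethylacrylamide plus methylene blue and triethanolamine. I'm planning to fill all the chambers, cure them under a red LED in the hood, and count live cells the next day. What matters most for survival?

Cure at 4 °C. Dimethylacrylamide is toxic to these cells, and more of them die when you cure at hood temperature. Cut it to 2% as well, and don't let cells linger in the mix, even on ice. Keep chilling time equal between slides and measure stiffness, because some GelMA recipes stiffen when chilled first. Fill precooled chambers and immediately give them about ten minutes at 625 nm in the cold. Most monomer will still be unreacted, so rinse with cold medium, purely as a precaution, before incubating.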